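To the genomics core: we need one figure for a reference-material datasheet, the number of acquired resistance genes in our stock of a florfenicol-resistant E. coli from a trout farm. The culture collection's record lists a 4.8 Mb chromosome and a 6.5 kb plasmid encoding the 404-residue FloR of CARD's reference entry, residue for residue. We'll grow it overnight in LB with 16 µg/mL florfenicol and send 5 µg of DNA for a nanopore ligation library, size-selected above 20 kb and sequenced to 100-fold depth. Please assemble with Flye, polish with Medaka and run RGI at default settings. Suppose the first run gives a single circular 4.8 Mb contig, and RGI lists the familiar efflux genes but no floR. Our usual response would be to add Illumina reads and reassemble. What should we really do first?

Adding Illumina reads would make sense if a nanopore indel had broken the floR reading frame and hidden it from RGI. But that would leave the plasmid in the assembly with a damaged gene, and here the whole plasmid is missing. RGI's default cutoffs are no better an explanation, since the recorded protein matches CARD's reference exactly.

Could your stock have lost the plasmid? Growth in 16 µg/mL florfenicol argues against that, although increased chromosomal efflux could allow growth, so it isn't proof. Had floR moved into the chromosome, it should be in your contig.

A closed chromosome at 100-fold depth looks complete, but reading it as the whole genome assumes that every replicon reached the sequencer. A 6.5 kb circle has no ends for adapter ligation while intact, and once broken it falls well below your 20 kb cutoff. The library therefore selects against exactly the molecule you care about. Since the familiar E. coli efflux genes are intrinsic, you could end up certifying zero acquired genes for a stock that carries floR. Finding nothing in the raw reads wouldn't settle it either. Illumina reads from unselected DNA might recover the plasmid, but using them only to polish this contig would not.

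Loss during library preparation is much the likeliest explanation, and you can test whether the gene was there in an afternoon. First run a floR PCR on DNA kept from before size selection, beside a floR-negative E. coli control. If it is positive, sequence that unselected DNA with a rapid transposase library and confirm that the 6.5 kb circle is recovered before entering the count. I expect floR to be there, making the figure one unless the recovered sequence carries other resistance genes.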